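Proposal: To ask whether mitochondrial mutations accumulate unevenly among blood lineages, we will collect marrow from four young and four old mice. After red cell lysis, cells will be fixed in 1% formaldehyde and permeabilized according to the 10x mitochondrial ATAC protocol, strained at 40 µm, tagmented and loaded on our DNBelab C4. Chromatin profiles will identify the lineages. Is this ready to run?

Review: The preparation comes from one platform and the droplet chemistry from another. Whatever a preparation leaves attached to DNA travels into the next reaction, and a new set of reagents may tolerate it less well than the original did.

Your cells would carry protein–DNA crosslinks into C4 droplets, where they may impede PCR. That explanation is unproven, but the poor yield is known: formaldehyde-fixed cell lines give only a tenth to a fifth mitochondrial fragments on C4. A similar shortfall in marrow would hide mutations carried by a minority of a cell's genomes, making old mice look more like young ones.

Replace the formaldehyde with cold absolute methanol before committing the aged animals. It brings the share to around two thirds in cell lines and improves transcription start site enrichment. In marrow, expect about half. Fix washed cells in 1 mL for 10 minutes on ice, pellet at 300 × g for 5 minutes at 4°C, and rinse in cold PBS. Follow with 10 minutes on ice in 0.1% NP-40 buffer and three detergent-free washes. Run one spare mouse first, checking both mitochondrial coverage and that each cell retains several thousand unique nuclear fragments for assigning its lineage.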